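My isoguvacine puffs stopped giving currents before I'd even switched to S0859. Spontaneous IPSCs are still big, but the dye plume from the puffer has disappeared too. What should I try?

Your puffer tip is most likely blocked. Losing the plume means nothing is coming out, and the large IPSCs show that the recording and GABA-A receptors are fine.

Lift the puffer clear of the slice and fire it while watching the tip. If there's no dye, try one stronger pulse well away from the cell, then simply replace the pipette. Fill it with solution passed through a 0.2 µm filter, flick out any bubbles, and use a tip of about 2 to 3 µm. Around 5 to 10 psi for 20 to 100 ms is a reasonable start.

If a fresh pipette gives no plume either, suspect pressure delivery. Check the supply gauge, holder gasket and tubing, and listen for the valve. If the manual button works but your protocol doesn't, it's the trigger. Dipping the disconnected tubing in water and firing will show whether air is getting that far. If the unit has failed, a syringe and three-way tap will do for a qualitative test, or you can bath apply isoguvacine.

Once it works, park the tip just above the tissue, 20 to 50 µm from the soma, and get several stable responses 30 to 60 seconds apart before adding S0859. Keep checking the plume, because another clog would look just like drug block.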